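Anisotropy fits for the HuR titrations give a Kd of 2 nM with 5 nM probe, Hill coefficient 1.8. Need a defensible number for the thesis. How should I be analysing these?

Refit with the quadratic binding equation, and treat 2 nM as provisional. With 5 nM probe, half-saturation requires 2.5 nM bound protein, so your midpoint is essentially at the stoichiometric limit and the true Kd could be much lower. A Hill fit assumes that free protein equals total protein, and depletion alone can produce a coefficient near 1.8.

Use fraction bound = [(P + R + Kd) − sqrt((P + R + Kd)² − 4PR)]/(2R), where P and R are total protein and probe. Fit the raw anisotropy with R fixed and both plateaus floating, correcting for any change in total intensity on binding. Check the profile likelihood confidence interval. If it extends to zero, these data support only an upper limit.

For a firm number, repeat with the lowest probe concentration you can read reliably, often 0.2 to 1 nM. Use about 16 twofold dilutions from 200 nM protein, plus probe alone and a buffer blank. Low-binding plates and 0.01% Tween-20 reduce losses. Read at 30 and 60 minutes to confirm equilibration, then fit two or three probe concentrations globally with a shared Kd. A midpoint that falls with probe concentration confirms depletion.

Also run one titration at 50 nM probe, where the breakpoint gives the protein needed per RNA. This measures the active fraction if binding is 1:1, although longer AU-rich probes can hold several HuR molecules. Consider a cooperative model only if the steepness persists with probe well below the midpoint, ideally backed by higher complexes on a gel shift.

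Report the Kd and confidence interval from at least three independent titrations, with the model, probe concentration, salt and temperature. If binding remains too tight for anisotropy, give the upper limit or use filter binding with about 10 pM radiolabelled RNA.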